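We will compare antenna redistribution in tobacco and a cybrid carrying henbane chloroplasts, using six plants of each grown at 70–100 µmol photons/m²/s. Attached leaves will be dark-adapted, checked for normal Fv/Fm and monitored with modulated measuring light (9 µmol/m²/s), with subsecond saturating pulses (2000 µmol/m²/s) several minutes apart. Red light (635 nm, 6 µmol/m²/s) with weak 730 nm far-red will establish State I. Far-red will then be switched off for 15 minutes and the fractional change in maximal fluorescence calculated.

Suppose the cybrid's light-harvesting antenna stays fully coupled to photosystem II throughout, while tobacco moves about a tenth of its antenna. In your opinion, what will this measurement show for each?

Maximal fluorescence tracks how much antenna feeds photosystem II. Removing far-red lets the plastoquinone pool become reduced, activating the kinase that sends some LHCII to photosystem I, which fluoresces little at room temperature.

Photoinhibition would also lower maximal fluorescence, but the red and measuring beams total only about 15 µmol/m²/s, far below growth light, and the widely spaced, subsecond pulses add little dose. Appreciable damage within 15 minutes is implausible, and energy-dependent quenching should be minimal too.

Tobacco should therefore show a gradual fall in maximal fluorescence of roughly 10%, while the cybrid should stay essentially unchanged. Six plants of each should be enough to resolve that difference.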